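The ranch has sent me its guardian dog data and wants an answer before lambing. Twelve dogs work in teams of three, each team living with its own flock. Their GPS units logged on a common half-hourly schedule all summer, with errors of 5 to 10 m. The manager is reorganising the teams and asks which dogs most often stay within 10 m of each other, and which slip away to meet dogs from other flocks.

A quick visit would rarely coincide with a fix, so I want a continuous-time model for each dog, evaluated at the same minutes. My instinct is to treat the output as the raw contacts plus extras. That is unsafe, since no dog's model knows where its teammates are. With error this near the cutoff, two dogs recorded 8 m apart could easily be placed 13 m apart. They could stay that way all half hour, because consecutive predictions are strongly correlated. The closest partners have most to lose, and their losses could swamp anything recovered.

So I need two columns per pair. One holds raw contacts per day. The other holds half hours per day with at least one predicted minute inside 10 m. I'll flag links that appear, vanish, strengthen or weaken, keeping teammates apart from visitors in the tally. Then I'll look up modelled distances at the moments the collars showed contact.

The manager gets the predicted visits, plus both columns wherever teammates drop. Without direct observations I can't say which is truer, so I'll see whether the rankings survive cutoffs of 5 and 15 m.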